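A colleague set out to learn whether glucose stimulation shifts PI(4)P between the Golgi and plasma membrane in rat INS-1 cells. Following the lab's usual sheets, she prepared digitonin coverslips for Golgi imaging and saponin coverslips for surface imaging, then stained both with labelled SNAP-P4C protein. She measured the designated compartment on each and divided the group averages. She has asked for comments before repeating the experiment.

The stain is a recombinant probe, yet the two-detergent design comes from antibodies. SNAP-P4C can label surface, Golgi and endosomes simultaneously, so her ratio needlessly mixes different cells and preparations.

She should repeat with one preparation: add 4% paraformaldehyde/0.2% glutaraldehyde at 37°C, quench after 20 minutes, and incubate on ice for 45–60 minutes in 0.5% saponin, 5% BSA and 500 nM probe. Following cold washes and post-fixation, she can calculate background-corrected Golgi-to-surface ratios per cell. These are relative indices, supported mainly by HeLa imaging, so she should verify their response to pool-selective kinase inhibitors.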